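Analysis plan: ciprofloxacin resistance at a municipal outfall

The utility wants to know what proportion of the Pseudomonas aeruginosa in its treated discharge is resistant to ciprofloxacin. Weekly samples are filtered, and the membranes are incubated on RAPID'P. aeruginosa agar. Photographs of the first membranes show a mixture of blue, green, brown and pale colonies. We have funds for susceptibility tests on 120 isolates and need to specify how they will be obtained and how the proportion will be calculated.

The estimate depends chiefly on which colonies enter the collection. Following the manufacturer's blue to blue-green criterion would exclude most effluent P. aeruginosa, which are brown-tinged, and would mainly select other species.

1. Use membranes bearing 10–80 colonies after 21 ± 3 hours at 41.5 °C.
2. Pick about 180 colonies at random from all those that are brown, green, blue or mixed, spreading the picks across sampling dates.
3. Restreak them directly on RAPID'P. aeruginosa agar, up to eight per plate, and incubate identically. Growth on a membrane does not guarantee growth on the agar, and this step removes many other organisms while losing very few targets.
4. Keep streaks that regrow in a target colour, budgeting for about 135.
5. Identify these by MALDI-TOF, expecting roughly 120 P. aeruginosa.
6. Calculate prevalence as resistant confirmed isolates divided by all confirmed isolates tested.

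These yields rest on limited evidence. After the first batch, we will recalculate the remaining picks as isolates still needed divided by the fraction of picks confirmed.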